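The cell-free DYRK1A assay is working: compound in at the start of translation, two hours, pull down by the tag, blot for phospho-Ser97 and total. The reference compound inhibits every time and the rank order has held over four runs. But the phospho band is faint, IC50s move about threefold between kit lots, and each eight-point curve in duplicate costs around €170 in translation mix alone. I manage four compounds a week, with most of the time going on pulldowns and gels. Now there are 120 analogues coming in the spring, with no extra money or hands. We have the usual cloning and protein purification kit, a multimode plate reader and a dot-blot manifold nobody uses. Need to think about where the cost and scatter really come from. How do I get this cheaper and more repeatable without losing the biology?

Translation mix drives your cost (about €20,000 for 120 curves) and probably the lot effect, while pulldowns add labour and scatter. The band is faint because little translated kinase gets phosphorylated. I'd spend three weeks trying to get the reaction from one purified batch.

1. Express GST-DYRK1A Y319E with a C-terminal Twin-Strep tag in E. coli (cold-shock vector, 1 mM IPTG, 24 hours at 6 °C). Cold holds back Ser97 phosphorylation, and the glutamate mimics the activation-loop phosphorylation it seems to need first. Cold-grown or dephosphorylated wild type barely responds to ATP.
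2. Purify cold on Strep-Tactin, then glutathione beads, without phosphatase. Check that aliquots still respond after freezing.
3. Preincubate 0.5 pmol bead-bound kinase in 100 µL with compound for an hour at 37 °C, adding 0.1 mg/mL BSA halfway. Run for two hours with 5 mM magnesium and 100 µM ATP, since more ATP can weaken inhibition.
4. Stop with EDTA, elute and dot-blot, after confirming by Western that the signal is specific and low without ATP. A tag-capture ELISA is the more sensitive alternative.
5. The mutant probably mimics the folding intermediate only partly, so require your existing rank order to hold, with Z′ above 0.5.
6. Screen at two concentrations, run curves on the best 20 and confirm a handful by translating wild type.

If the mutant fails, you could try briefly warming dephosphorylated wild type at 37 to 55 °C with ATP, which is exploratory. Or induce DYRK1A in deep-well E. coli cultures with compound, although permeability can distort rankings. Otherwise, shrink translations to 2 to 5 µL from one pooled lot and read by ELISA.

Whichever you use, report potency relative to the reference on each plate.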